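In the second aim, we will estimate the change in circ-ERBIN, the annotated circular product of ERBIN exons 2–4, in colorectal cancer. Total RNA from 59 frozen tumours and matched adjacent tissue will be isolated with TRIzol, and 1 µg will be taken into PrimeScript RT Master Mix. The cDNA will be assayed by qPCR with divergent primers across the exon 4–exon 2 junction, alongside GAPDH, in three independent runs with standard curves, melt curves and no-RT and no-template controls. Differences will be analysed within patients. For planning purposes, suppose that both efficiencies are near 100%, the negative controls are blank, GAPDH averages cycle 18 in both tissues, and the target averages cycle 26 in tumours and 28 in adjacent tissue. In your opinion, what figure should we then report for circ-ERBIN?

Your target lies eight cycles behind GAPDH in tumours and ten behind in adjacent tissue, or roughly 0.4% and 0.1% of its signal.

Could linear ERBIN produce that through template switching or mispriming? No-RT controls would not reveal it. However, if the linear message is roughly a few percent of GAPDH, something like 3–10% of its copies would have to yield a false junction product. Such artefacts are normally far rarer, and this is an annotated circle. Sequencing the amplicon and testing RNase R resistance in a few samples would be sufficient confirmation.

Reverse transcriptase can also travel around a circle repeatedly, copying the junction more than once. That could inflate absolute abundance, but the same circle and enzyme are involved in both tissues, so it should cancel in the ratio. GAPDH can rise in tumours, but identical cycles from equal RNA inputs argue against a meaningful shift here.

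You should report approximately fourfold higher circ-ERBIN in tumours than in matched adjacent tissue, normalised to GAPDH, since ΔΔCt is 8 − 10 = −2. Present this as the geometric mean of the 59 paired ratios, with a confidence interval calculated from the individual ΔΔCt values and then back-transformed.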